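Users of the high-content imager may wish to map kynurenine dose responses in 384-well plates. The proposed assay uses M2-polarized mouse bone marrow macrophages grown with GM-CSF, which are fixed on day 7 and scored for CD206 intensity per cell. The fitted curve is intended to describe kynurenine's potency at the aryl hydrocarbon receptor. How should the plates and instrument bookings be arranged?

1. Seed duplicate plates for fixation on days 7 and 10. Kynurenine has little effect at one week and raises CD206 by days 9–10, and a fixed plate cannot be followed further.
2. Include vehicle and matched 20 µM kynurenine and quinolinate wells. Quinolinate, a downstream product, acts by day 7 and shows that the cells can respond.
3. Repeat these wells with UPF648, which inhibits kynurenine 3-monooxygenase. The late response requires this enzyme and kynureninase, so its dose curve cannot be read as simple receptor potency.
4. Save medium and assess viability before fixing. Quinolinate must fall in inhibited kynurenine wells to verify the block, and dying cells could imitate a lost response.
5. Test suppression in parallel cultures at five CD8 T cells per macrophage, since staining does not measure function.
6. Compare the day-10 responses. Reduced kynurenine activity with preserved quinolinate activity establishes dependence on conversion, regardless of which downstream metabolite proves responsible.

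Book both imaging sessions, and report the curve as a whole-cell response to added kynurenine.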